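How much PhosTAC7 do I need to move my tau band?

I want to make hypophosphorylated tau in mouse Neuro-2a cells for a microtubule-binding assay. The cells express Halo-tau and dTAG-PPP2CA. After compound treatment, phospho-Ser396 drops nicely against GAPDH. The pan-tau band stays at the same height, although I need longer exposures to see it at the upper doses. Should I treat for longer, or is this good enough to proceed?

A phospho-antibody loses signal whether the phosphate goes or the whole protein goes. Chloroalkane bridges like yours can deplete Halo fusions dose-dependently without detectably dephosphorylating them, and your longer exposures suggest that. The mechanism is unsettled, and PhosTAC7 reportedly works on some substrates, so test your own construct before extending treatment.

1. Put Halo-tau alongside active dTAG-PPP2CA, the inactive H118Q version, or dTAG alone. Adjust transduction until levels match, since the mutant can express poorly.

2. Titrate the compound in each line. Calculate abundance as the entire tau smear divided by GAPDH, and phosphorylation as phospho-Ser396 divided by total tau. Include lambda phosphatase-treated lysate to see where dephosphorylated tau runs.

3. Believe a shift or a lower ratio only if it needs both compound and active enzyme. If tau fades in all three lines, the compound is depleting it.

4. If you find loss without dephosphorylation, change the tags before changing the enzyme. This matters most, because PPP2CA can fail through a Halo bridge yet act rapidly on the same substrate through a non-covalent one, as it does on TFEB. Try bromoTAG-tau with dTAG-PPP2CA and 100 nM BDPIC for two hours, keeping the same controls. Those are starting conditions borrowed from TFEB, so also sample at 15 and 30 minutes and titrate towards 10 µM without assuming a hook effect.

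5. Verify the bridge by co-immunoprecipitation, and compete it with a 10- to 100-fold excess of a non-degrading ligand for either tag. Wash out BDPIC and look for recovery over roughly one to four hours, although tau's timing may differ.

6. Repeat at endogenous expression, where the change may be smaller. Then measure microtubule binding as a separate question, since removing phosphate does not guarantee a large functional effect.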